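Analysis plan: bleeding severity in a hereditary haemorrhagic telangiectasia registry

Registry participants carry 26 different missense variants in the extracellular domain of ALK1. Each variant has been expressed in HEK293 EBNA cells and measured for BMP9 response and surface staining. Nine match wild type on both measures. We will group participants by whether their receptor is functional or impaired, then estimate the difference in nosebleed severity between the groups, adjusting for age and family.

All nine functional labels come from a protein-production line. Such cells can give a defective receptor normal signalling and surface expression, possibly by folding it unusually well. Misgrouped carriers would distort the severity comparison.

Before grouping anyone, we will retest the nine in endothelial cells and an unrelated non-production line, alongside wild type, empty vector, and benign, binding-defective and mild folding controls. Variants passing in both hosts will count as functional, and those failing in both as impaired. Others will be analysed separately. Evidence for this masking is thin, so we will report how many labels change.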